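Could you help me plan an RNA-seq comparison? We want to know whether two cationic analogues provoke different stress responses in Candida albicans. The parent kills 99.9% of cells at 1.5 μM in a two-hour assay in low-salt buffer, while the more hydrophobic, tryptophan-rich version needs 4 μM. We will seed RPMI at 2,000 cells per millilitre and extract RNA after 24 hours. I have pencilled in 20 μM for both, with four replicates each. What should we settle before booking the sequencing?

Settle the doses first, or you may compare growing cells with dead ones. The parent could lose so much activity in salt that 20 μM only slows it down as an inhibitor. The tryptophan-rich version may stop growth near 4 μM, because sparse cells and long exposure can offset a modest salt penalty.

1. Titrate each peptide in twofold steps from about 0.4 to 100 μM, using your RPMI, inoculum and 24-hour incubation.
2. Find the concentration that lowers XTT reduction by 90%. Begin at one quarter to one half of it, even if that falls below the buffer killing value.
3. Adjust from the curves to obtain similar partial inhibition and enough biomass for extraction.
4. Run a dilution plate beside the main cultures. Extract only if treated cells grew substantially, but less than controls, and mostly exclude propidium iodide.

These fractions have not been validated for transcriptomics, so check RNA yield and integrity before sequencing. Unequal stress could otherwise look like a difference in mechanism between the peptides.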